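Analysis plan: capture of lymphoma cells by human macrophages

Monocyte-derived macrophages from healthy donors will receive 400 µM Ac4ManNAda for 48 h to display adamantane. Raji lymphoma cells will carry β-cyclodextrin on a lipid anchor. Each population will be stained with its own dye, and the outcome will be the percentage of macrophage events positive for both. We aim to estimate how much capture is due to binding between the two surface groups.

Comparing labeled with unlabeled macrophages isolates binding only if labeling changes nothing else. In mouse RAW 264.7 cells, this regimen alone raises CD86, F-actin and migration roughly as much as LPS does. Whether human macrophages respond similarly is unknown, so we will check each donor.

1. Without cyclodextrin, we will prepare untreated, solvent-matched and labeled cells, plus cells given 400 µM amantadine or 2 mM ManNAc for 48 h. The fivefold sugar excess allows for poor uptake. LPS at 100 ng/mL for 24 h will provide an activated reference.

2. We will measure CD11b, CD86 and MTT signal. The controls will count as separating tag from sugar if amantadine raises CD11b, ManNAc does not, and both retain at least 70% of the untreated MTT signal. A negative Griess assay will not count as evidence of rest, since labeled RAW 264.7 cells are activated without nitric oxide induction in the following day.

3. We will include 400 µM Ac4ManNAc, because plain ManNAc cannot exclude stress from a hydrophobic, acetylated sugar. A rise here would implicate that sugar, meaning that replacing adamantane might not help. We will also test the labeling reagent for endotoxin.

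4. Each labeled batch will be cultured 1:1 for 4 h with unmodified Raji cells, tagged cells (50 µM DSPE-PEG2000-β-CD, 2 h), and tagged cells pre-blocked with excess amantadine. Solvent-matched macrophages will also receive unmodified targets.

5. Double-positive events will be reported as association, because they include both adhesion and engulfment.

If labeling leaves CD11b, CD86 and capture of unmodified targets unchanged, we will regard this confounding as probably small and proceed with the target comparison. If any rises, labeled macrophages with unmodified targets will be the baseline. We will then report the blockable capture above it as recognition, a conservative estimate because blocking is expected to be incomplete.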